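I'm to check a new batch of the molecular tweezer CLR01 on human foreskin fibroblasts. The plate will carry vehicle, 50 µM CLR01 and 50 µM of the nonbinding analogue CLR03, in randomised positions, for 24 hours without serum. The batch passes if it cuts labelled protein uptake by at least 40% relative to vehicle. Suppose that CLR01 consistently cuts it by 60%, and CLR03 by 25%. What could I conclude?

A gradient across the plate is the obvious worry, but randomised positions keep it from systematically favouring one treatment.

What catches my eye is a negative control moving the same way as the treatment. Used as the baseline, such a control takes a bite out of the real effect. That could easily arise with these cells: CLR03 reduces their viability above 16.7 µM under these conditions, while CLR01 doesn't up to 50 µM. Dividing by CLR03 would understate inhibition, and a specificity test would need lower matched doses.

But the error has to enter through the calculation, and mine contains only CLR01 and vehicle. However sick the CLR03 wells become, neither number changes. Vehicle is already the right comparator for this dose, and I'm making no claim about the binding cavity.

A consistent 60% reduction clears the 40% requirement. I would run the plate as planned and, on that result, pass the batch.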